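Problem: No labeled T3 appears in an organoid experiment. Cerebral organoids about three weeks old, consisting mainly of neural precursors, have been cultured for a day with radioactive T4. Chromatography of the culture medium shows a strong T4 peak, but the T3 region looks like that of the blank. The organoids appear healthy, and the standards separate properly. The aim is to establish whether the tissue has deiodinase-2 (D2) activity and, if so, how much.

Measure D2 in sonicated organoids, with unlabeled T3 in the reaction, and extract the entire mixture. Medium reveals only the T3 that survives and leaves the cells, so it can be blank even when the enzyme is active. Precursors may retain their T3, although this explanation is untested. They also have deiodinase-3 (D3), which can destroy it. Sonication removes the need for export, and unlabeled T3 competes for D3.

Pilot these starting conditions.

1. Clean up outer-ring-labeled ¹²⁵I-T4 on LH-20 on the day of use.
2. Rinse several organoid pools per batch in cold PBS. Use identical ages, since activity can change severalfold within a week.
3. Sonicate on ice in 0.1 M phosphate buffer containing 1 mM EDTA and 0.25 M sucrose. Set some aside to measure protein, then add dithiothreitol to 20 mM.
4. Prepare 200 µL reactions in that buffer with 50–100 µg protein, about 100,000 cpm tracer, 1–2 nM T4, and 10 nM unlabeled T3.
5. Hold samples and tissue-free blanks at 37°C for 1–3 hours.
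6. Stop with two volumes of cold methanol and centrifuge. Dilute the supernatant in 20 mM ammonium acetate and run it with radiation detection.
7. Calculate pmol/mg/h as 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours). Doubling corrects for label released as iodide. Average the pools for each batch, and compare only rates obtained at the same T4 concentration.

Accept the result if product is linear with time and protein, T4 consumption stays below 20%, and labeled T3 and iodide increase about equally. Raise the unlabeled T3 if T2 or reverse T3 appears. Conversion should fall with 100 nM unlabeled T4 and largely persist with 1 mM propylthiouracil.

Report the value as enzyme capacity, which may differ from production in living tissue. Nobody knows at what age organoids start releasing detectable T3, so verify negative medium results from older ones this way too.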